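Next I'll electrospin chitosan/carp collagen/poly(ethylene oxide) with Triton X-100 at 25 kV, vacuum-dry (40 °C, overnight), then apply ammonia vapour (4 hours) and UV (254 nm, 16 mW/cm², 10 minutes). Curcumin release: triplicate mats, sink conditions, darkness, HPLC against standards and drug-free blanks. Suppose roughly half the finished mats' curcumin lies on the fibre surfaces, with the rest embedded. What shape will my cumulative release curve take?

Surface curcumin needs only to dissolve, whereas embedded curcumin must diffuse through swollen polymer, so two rates are expected unless the matrix fails.

Damage from the finishing steps could cause such a failure. However, ammonia vapour mainly neutralises chitosan, making it less soluble, and four hours is too mild for extensive backbone hydrolysis. The UV dose is 9.6 J/cm², enough for some collagen crosslinking and scission. Merging the two phases would require the fibres to disintegrate soon after wetting, which is unlikely with neutralised chitosan near neutral pH.

Curcumin itself is sensitive to alkali and UV, but the stated split describes the finished mats, so processing losses alter the amount available without removing either pool. Degradation in neutral buffer could depress late readings even in darkness, although protection within the fibres, a solubilising sink medium and prompt analysis should limit this.

The curve should therefore be biphasic: a steep burst approaching half the finished mats' curcumin, roughly within minutes to a few hours, followed by a slower, flattening rise over many hours to days. Leaching of poly(ethylene oxide) and Triton may enlarge the burst somewhat, and retained drug may leave the plateau below 100%. Percentages should be based on the measured content of finished mats.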